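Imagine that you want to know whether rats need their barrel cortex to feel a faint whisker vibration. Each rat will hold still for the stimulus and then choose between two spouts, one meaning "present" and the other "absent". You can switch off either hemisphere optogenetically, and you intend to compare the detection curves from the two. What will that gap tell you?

It may overstate the loss. In mice doing this kind of task, silencing opposite the whisker favours "absent", silencing the same side favours "present", and silencing both largely cancels the bias. The gap then contains two opposing shifts.

Laboratories disagree in their findings, and you have rats, so check. Compare each hemisphere with interleaved light-off trials, including trials without vibration. Keep the same-side control only if verified suppression leaves reports and false alarms steady, with narrow confidence intervals. If they shift, silence both sides and test for cancellation before you interpret the gap.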